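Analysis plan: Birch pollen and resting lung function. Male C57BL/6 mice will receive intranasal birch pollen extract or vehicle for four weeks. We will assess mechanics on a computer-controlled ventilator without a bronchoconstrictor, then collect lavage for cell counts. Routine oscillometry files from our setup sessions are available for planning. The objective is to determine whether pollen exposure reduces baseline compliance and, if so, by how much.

A quick comparison of oscillometry values could declare these lungs normal while missing a large deficit. With house dust mite, a loss of about a third in full-range compliance appears as only about 3% by oscillometry and 6% by partial loops, even loops that reach the same peak pressure. The likely reason is that only degassing gives every lung an equal starting air volume.

**Primary outcome.** We will use compliance, C, from a full-range loop beginning with degassed lungs.

**Pilot and numbers.** The supporting evidence is limited to mite-exposed female BALB/c mice from a single laboratory. We will therefore pilot all three maneuvers in our model, estimate the deficit Δ and standard deviation SD for C, and enroll n ≈ 16(SD/Δ)² per group.

**Acquisition.** Sessions will fall within three days of the final exposure, before any deficit has had much time to fade.

1. We will record oscillometry and partial loops ahead of the terminal steps.
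2. Deeply anesthetized mice will be ventilated with 100% oxygen for about five minutes, followed by about five minutes of occlusion to absorb it.
3. A slow ramp to 40 cmH₂O will give total lung capacity (TLC) as the volume delivered.
4. Deflation to −10 cmH₂O will leave residual volume (RV), giving vital capacity as TLC − RV.
5. We will compute C = ΔV/ΔP within one prespecified linear deflation window, provisionally 3–7 cmH₂O.
6. We will also tabulate 100 × V₁₀/TLC, where V₁₀ is the deflation volume at 10 cmH₂O.

**Checks and analysis.** Traces showing leaks or incomplete gas absorption will be excluded before unblinding. We will estimate the group difference in C with a 95% confidence interval, and examine whether TLC falls with exposure and whether C declines with rising eosinophils.

**Reporting.** Every result will be labeled with its maneuver. A null finding from the smaller maneuvers, however precise, will not be described as normal compliance. Reduced C will not be treated as evidence of hyperresponsiveness, or as proof of stiffening or remodeling, since fluid-filled airspaces can also lower it.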